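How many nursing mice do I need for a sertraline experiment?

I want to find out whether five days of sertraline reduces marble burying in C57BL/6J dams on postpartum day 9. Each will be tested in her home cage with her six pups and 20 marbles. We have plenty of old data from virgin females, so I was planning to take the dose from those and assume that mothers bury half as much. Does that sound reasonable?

Best answer: Dams with their pups bury only about one marble in 20, in home or novel cages, so your drug would have almost nothing to reduce. Test each dam alone, keeping her litter warm in another room for a fixed time. Pilot that setup, since the evidence is limited, and use its SD to calculate 16 × (SD / expected difference)² dams per group. Choose the dose in separated dams too. Repeated low-dose citalopram can nearly abolish their burying without affecting virgins, so your old data could also mislead you about sertraline.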